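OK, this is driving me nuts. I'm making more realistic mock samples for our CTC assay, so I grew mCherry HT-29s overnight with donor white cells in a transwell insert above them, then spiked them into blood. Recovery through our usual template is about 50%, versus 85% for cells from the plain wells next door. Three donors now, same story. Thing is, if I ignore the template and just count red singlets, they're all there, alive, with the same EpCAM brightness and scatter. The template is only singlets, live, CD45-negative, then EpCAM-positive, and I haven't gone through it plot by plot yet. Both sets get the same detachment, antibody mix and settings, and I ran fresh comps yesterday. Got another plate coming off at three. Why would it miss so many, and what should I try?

My bet is that your HT-29s have picked up CD45 and are failing the CD45-negative gate. They're live singlets with normal EpCAM, so that's the only gate left. White cells shed CD45-bearing vesicles that can cross the insert and label tumor cells within hours.

Before three, open your existing files, gate on red singlets, and overlay CD45 for co-cultured and plain cells. I'd expect a shift across your cutoff.

From today's plate, stain both sets before spiking with the full mix, the mix minus CD45, and an isotype in place of CD45. A shift only with anti-CD45 supports pickup. One that persists without it means autofluorescence or spillover, so move CD45 to another channel. A raised isotype suggests stickiness, so block and titrate. Look under the microscope too, since white cells can migrate through pores of 3 µm or more. If they're attached, use 0.4 µm inserts.

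If it's pickup, exclude white cells with CD3, CD14, CD16, CD19, CD20 and CD56 pooled in one channel, and use CD45 separately, only to subdivide EpCAM-positive cells. Check that your red cells stay lineage-negative, and use unspiked donor blood to check false positives. If granulocytes leak through, add a second tumor marker such as EGFR. Extra washing probably won't remove the CD45. To confirm vesicles later, compare conditioned medium before and after ultracentrifugation.

I'd keep these mocks, because some patient CTCs carry CD45 too, and plain spikes hide that loss. The fraction varies widely, so measure it in your patients. Some also carry CD3, CD14 or CD16, so image lineage-positive, EpCAM-positive events before counting or discarding them.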